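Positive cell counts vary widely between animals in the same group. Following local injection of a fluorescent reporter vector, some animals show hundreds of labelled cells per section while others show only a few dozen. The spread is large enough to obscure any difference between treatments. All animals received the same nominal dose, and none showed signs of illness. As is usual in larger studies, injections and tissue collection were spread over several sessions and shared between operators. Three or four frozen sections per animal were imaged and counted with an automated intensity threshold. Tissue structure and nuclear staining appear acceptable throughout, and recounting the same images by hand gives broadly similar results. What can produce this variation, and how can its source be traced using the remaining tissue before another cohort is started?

The likeliest cause is variable delivery, followed by sections missing the centre of a small labelled region. Agreement with hand counts largely clears the threshold.

1. Reflux, a blocked needle or misplacement changes the delivered dose. Look for labelling along the track or outside the target. Check flow, inject slowly and wait five to ten minutes before withdrawing.
2. Three or four sections can miss the peak. Count every sixth section through the whole region.
3. Vector can lose activity through thawing or standing. Use single-use aliquots from one lot.
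4. Fixation, storage or imaging differences can dim the reporter while sparing structure. Standardise these and the interval after injection.

First plot existing counts by operator, injection session, aliquot and collection date. Then take three high and three low animals, stain serial sections together with an anti-reporter antibody in a far-red channel, and image blind at fixed settings.

If totals converge, sampling was responsible. If antibody reveals the missing cells, suspect fluorescence loss. A displaced patch indicates targeting, while a weak, correctly placed patch suggests low volume or poor vector. Vector DNA qPCR on adjacent sections can support poor delivery.

Before restarting, have each operator practise with dye, and balance treatments across operators and sessions. Co-injected fluorescent beads let you exclude misses by a predefined rule.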